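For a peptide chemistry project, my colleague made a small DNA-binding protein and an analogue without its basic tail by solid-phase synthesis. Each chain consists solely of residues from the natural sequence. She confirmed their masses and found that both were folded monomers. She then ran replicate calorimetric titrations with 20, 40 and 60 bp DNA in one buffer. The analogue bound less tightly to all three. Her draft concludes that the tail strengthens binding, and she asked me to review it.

Her conclusion is sound, and I would approve it without further constructs.

Comparisons of this sort can mislead when both partners bear an affinity handle or fluorescent protein. Such an appendage may mask a second DNA-binding patch whose value shows only after the main one has been cut away. The deletion then looks more damaging than it is, and showing that the appendage is harmless on the parent protein does not settle the matter.

These chains came off the synthesizer with only their natural residues, and calorimetry needed no label. She has therefore already measured the bare molecules that one would turn to in a doubtful case. The other common weakness, reliance on one short duplex, does not apply either, because the ranking holds as the DNA gets longer.

She should tabulate the fitted dissociation constants, stoichiometries and uncertainties, then give the analogue's KD divided by the parent's at each length. "Strengthens binding" is the right level of claim, since the analogue retains measurable affinity.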